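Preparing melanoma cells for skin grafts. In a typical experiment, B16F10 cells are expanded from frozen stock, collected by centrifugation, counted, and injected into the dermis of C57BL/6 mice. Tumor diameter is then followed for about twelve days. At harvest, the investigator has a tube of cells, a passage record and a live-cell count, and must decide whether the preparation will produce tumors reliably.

The customary test is viability alone, but it passes overgrown cells that are alive and poor at forming tumors. Such cells become dendritic and pellet black, whereas vigorous ones pellet gray to white. Split cultures before 80% confluence at every passage, and examine each pellet. When one turns black, discard the culture and thaw fresh stock, however good its viability. Pigment is a warning sign without being a proven cause, and the evidence is limited. In other media or sublines, confirm the rule against sparse cultures and measured tumors.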